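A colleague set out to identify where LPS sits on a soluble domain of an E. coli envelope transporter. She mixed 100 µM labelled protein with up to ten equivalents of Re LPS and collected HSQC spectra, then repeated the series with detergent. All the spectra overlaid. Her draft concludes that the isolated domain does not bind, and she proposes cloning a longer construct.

The conclusion is premature, and she should retest this construct with smooth LPS before cloning. Re LPS is a poorly soluble rough form, so ten nominal equivalents may supply very little accessible ligand. Detergent does not rule out that explanation. Smooth LPS also carries lipid A, but its O-antigen helps it disperse without having to contact the protein.

She should add purified smooth LPS in matched buffer without detergent, beginning at 0.1 mg/mL. Provided peak intensities stay near their LPS-free values, she can proceed to about 0.8 mg/mL, and towards 2 mg/mL if necessary. Checking every point matters because some proteins lose signals throughout a domain by 0.2–0.5 mg/mL. Such loss probably reflects micelle binding and does not define a site.

She should then compute √(ΔδH² + (0.14ΔδN)²) and see whether residues exceeding twice the standard deviation form a patch. Changes of a few hundredths of a ppm can count, although they are unlikely to saturate and will not provide a Kd. Success is not assured, since the supporting evidence covers a single transport system and serotype.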